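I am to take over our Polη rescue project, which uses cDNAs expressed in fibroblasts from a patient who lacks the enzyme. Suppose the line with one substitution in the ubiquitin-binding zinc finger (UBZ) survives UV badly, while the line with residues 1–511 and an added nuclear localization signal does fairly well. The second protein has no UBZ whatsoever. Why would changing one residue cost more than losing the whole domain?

I would not assume that the lines were swapped, because this does happen with ectopic Polη in such cells. Point mutants can accumulate poorly on chromatin while the truncation still gets there. Merely lacking a working UBZ is therefore not enough to produce the severe defect.

Beyond that, the reason is unsettled. The substitution might do some additional harm. It is also possible that full-length Polη really needs ubiquitin binding, and that the short protein escapes this by shedding an inhibitory region or reaching higher nuclear levels. I cannot pick the healthier line as the truthful one.

My first job is to compare abundance and localization, then repeat survival with matched expression and the same targeting signal. I will blot chromatin fractions after UV in parallel. I also need a full-length mutant of PIP2, the PCNA-binding motif that goes missing with the tail. Such mutants reach chromatin without foci, so pictures will not do.

If the gap persists, I will describe the UBZ requirement as construct-dependent and build a deletion of the finger alone before claiming more.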